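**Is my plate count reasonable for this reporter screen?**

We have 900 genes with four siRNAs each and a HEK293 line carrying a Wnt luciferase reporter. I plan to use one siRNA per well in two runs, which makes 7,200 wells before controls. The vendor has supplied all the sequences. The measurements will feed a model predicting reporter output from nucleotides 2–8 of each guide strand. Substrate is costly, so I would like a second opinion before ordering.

**Best answer**

Nucleotides 2–8 are the seed region, so your model needs each measurement tied to one guide. Your layout provides that, and you should keep it.

A well count like yours would be worth cutting if you meant to collapse the data into a gene ranking. Four siRNAs sharing a well can then perform comparably to their separate average at a quarter of the cost in wells, leaving room for new sequences after two runs. Reports on that are mixed, and anyone trying it should compare both formats against an independent library in their own cells.

For you, sequence-specific effects are the signal. Sharing wells would dilute them and attach four seeds to every reading.

Go ahead with both runs at a uniform siRNA concentration. Randomize positions, normalize log luminescence within plates, check agreement between runs, and average the two scores for each siRNA. Before ordering, count how many seeds occur in guides against several unrelated genes, since those let you distinguish a seed effect from an intended knockdown.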